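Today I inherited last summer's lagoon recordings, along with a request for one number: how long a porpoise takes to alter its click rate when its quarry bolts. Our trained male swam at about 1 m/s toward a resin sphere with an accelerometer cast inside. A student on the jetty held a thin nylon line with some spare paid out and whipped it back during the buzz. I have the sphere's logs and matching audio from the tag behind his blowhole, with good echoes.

A quick answer timed from the sphere's logs could make him look twice as slow as he is. The spare line has to tighten and swing the tie point round first. The sensor feels all that, perhaps 100 ms before the range reverses, yet a rotating sphere sounds much the same. Integrating won't rescue the logs, since tilting leaks gravity into them. My zero must come from his echoes.

I'll filter the audio to 100–250 kHz, take the Hilbert envelope, and cut out a piece after every click. Each piece becomes a decibel column at its click time, one click interval wide, with range equal to sound speed times echo delay over two.

On that echogram I want trials where the sphere outran him and drew a crisp V. Gradual or hidden turns get set aside. Then comes the step that matters most: I'll mark the apex as zero. Picking by hand should be good to about 10 ms, and being one buzz click out costs only about 2.5 ms.

The logs supply pull strength, as root-mean-square acceleration with gravity removed, over the 500 ms following the first transient. I should say that my number describes fast escapes.

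For the response, I'll find the fraction of click-interval changes that are positive in 50 ms bins, from 500 ms before zero to 500 ms after. Chance comes from 1,000 random trial pairings, each applying one trial's buzz-start-to-zero delay to the other's buzz. The first bin after zero above chance is the latency.

I can only infer that he misses the early motion, so I'll measure our sensor's lead and see whether echo strength and slope stay steady through it. The apex also marks matched speeds, slightly after departure, and can understate latency. If the turns look rounded or he responds by zero, I'll add a latency from the first slope change.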